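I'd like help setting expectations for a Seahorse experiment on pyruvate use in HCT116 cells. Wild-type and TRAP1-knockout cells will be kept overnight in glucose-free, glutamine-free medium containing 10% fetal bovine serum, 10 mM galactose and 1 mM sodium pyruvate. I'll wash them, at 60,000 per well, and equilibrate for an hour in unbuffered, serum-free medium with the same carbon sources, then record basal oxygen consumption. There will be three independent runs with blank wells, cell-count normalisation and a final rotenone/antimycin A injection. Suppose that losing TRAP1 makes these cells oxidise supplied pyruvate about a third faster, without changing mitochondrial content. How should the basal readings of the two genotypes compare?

If I picture one of these cells overnight, it has lost glutamine and nearly all its glucose, apart from a little supplied by serum. Galactose feeds glycolysis slowly, so it relies on mitochondria for ATP, with pyruvate as its main fuel. It probably grows more slowly, but one night should be tolerable. Then comes a brief wash and an hour without serum, with the same carbon sources.

My first question is whether it is still burning pyruvate when measured. A well holding roughly 180 µL contains 180 nmol. At a rough 150 pmol of oxygen per minute, complete oxidation uses about 4 nmol an hour. Even allowing for conversion to lactate and alanine, that leaves plenty, and the fresh medium replaces whatever was used overnight.

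I also wonder whether faster pyruvate oxidation might simply displace other fuels, leaving oxygen use unchanged because ATP demand is fixed. To erase the difference, those fuels would have to supply about a quarter of wild-type respiration and be completely displaced in the knockout. With glutamine absent and serum lipids washed away, internal stores are more likely to soften the difference than abolish it.

I therefore expect the knockout to show higher basal oxygen consumption per cell, approaching a third above wild type after subtracting the rotenone/antimycin A residual. If wild type reads 100 pmol/min, I would expect roughly 125 to 135 for the same number of knockout cells. Unchanged mitochondrial content is compatible with this, since each mitochondrion carries more flux.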